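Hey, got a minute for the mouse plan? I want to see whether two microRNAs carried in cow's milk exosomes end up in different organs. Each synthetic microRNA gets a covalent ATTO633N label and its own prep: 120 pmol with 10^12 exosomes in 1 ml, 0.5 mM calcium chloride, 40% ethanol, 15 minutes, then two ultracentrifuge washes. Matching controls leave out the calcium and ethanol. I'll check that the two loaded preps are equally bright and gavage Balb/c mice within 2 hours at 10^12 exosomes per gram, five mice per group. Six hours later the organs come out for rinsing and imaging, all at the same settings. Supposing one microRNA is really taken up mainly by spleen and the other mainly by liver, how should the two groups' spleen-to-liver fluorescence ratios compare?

I'm imaging dye, so my first question is whether it still marks where the microRNA went. Nucleases could release labelled fragments, which might head for liver or kidney. But both groups carry the same dye at equal brightness, so freed label should behave alike and pull the ratios together. To erase the difference, it would have to dominate the organ signal. Given that the microRNAs really reach different organs, I'd expect partial blurring at six hours, since degradation after uptake needn't immediately remove the label.

I also wonder whether calcium and ethanol could precipitate RNA that pellets with the exosomes, which your controls wouldn't reveal. Two washes should redissolve much of it, and unprotected RNA should mostly be digested in the gut, adding shared background.

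Finally, liver and spleen differ in size and light absorption, but those factors apply to both groups and largely cancel when I compare their ratios.

I expect a higher spleen-to-liver ratio in the group given the spleen-directed microRNA, after subtracting each organ's control signal. The gap may understate the true difference, and that ratio needn't exceed one. Showing that the microRNA is still intact would need a separate assay.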